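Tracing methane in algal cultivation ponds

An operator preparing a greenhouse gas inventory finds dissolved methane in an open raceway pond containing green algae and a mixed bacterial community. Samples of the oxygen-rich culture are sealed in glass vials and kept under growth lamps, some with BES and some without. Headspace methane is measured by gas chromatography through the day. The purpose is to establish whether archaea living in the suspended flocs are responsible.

These vials alone cannot identify the source. In illuminated, oxygenated lake water, BES can raise methane production many-fold, and the same possibility should be checked in ponds. The untreated rate minus the treated rate equals the methanogenesis inhibited minus any production stimulated. An unchanged rate can therefore conceal active methanogens.

Assay mcrA genes and transcripts in untreated culture, including flocs, before and after incubation. Their absence at adequate sensitivity supports a minor role, while expression with a decrease under BES supports some contribution. Lacking this evidence, record only the net BES response.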